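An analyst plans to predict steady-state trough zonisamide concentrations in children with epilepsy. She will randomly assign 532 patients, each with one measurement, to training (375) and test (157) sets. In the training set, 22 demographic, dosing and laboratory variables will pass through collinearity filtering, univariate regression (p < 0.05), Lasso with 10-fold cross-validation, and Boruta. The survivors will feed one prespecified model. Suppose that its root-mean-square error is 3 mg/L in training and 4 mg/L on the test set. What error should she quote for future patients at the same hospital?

Let's imagine that she quotes 4 mg/L and future predictions turn out much worse. What could the test set have missed?

We might first blame the variable selection. With correlated predictors such as age, weight and dose, a different 375 children could well produce a different list, and screening before Lasso makes its internal cross-validation optimistic. But every selection step happens inside the training set. If the model has learned chance features, it pays for them on the 157 untouched patients, so that cost is already in the 4 mg/L. Instability limits claims about which variables matter, but it doesn't bias the test error of this fitted model.

Next we look for leakage, which could make the test result falsely reassuring. Each child contributes one measurement, so nobody appears on both sides, and there is one prespecified model, so she isn't picking a winner on test performance. With any imputation or scaling also learned from training data, we have no evident route for it.

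What a random split really cannot see is change over time. A new assay, different co-medication or a different patient mix could raise the error. That would require a material change in practice, and nothing here suggests one at the same hospital. Sampling uncertainty is easier to size: with roughly normal errors, the standard error is about 4 divided by the square root of twice 157, or 0.23 mg/L.

So we quote a root-mean-square error of about 4 mg/L, with a rough 95% interval of 3.5 to 4.5 mg/L. Bootstrapping the test patients would refine that interval if errors are skewed. The training value of 3 mg/L is optimistic, and individual predictions can miss by more than 4 mg/L, with roughly 95% falling within 8 mg/L if errors are approximately normal and unbiased.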